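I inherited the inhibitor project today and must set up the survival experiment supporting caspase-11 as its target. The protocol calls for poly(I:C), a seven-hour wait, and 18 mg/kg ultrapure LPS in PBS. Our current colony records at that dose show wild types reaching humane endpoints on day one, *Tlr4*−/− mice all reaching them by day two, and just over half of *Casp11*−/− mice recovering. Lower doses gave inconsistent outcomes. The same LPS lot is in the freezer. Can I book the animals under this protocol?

Death in a primed mouse can require both TLR4 and caspase-11, and rescue looks the same whichever one a drug blocks. Poly(I:C) induces caspase-11 without guaranteeing that TLR4 becomes dispensable. So I need to know what happens to primed mice lacking TLR4 at our dose.

If they recovered, a simple TLR4 antagonist could give me a convincing curve. I would then have to titrate upward, probably to somewhere near 25 mg/kg, and put up with fewer surviving caspase-11 knockouts.

But ours all reach endpoints, in this colony and with this lot and diluent. Death at 18 mg/kg therefore does not require TLR4 here, while losing caspase-11 still helps. I have no reason to make the challenge harsher.

I'll keep the protocol and book the animals. Wild-type and *Tlr4*−/− mice will each get compound or vehicle, with concurrent *Casp11*−/− mice showing the most rescue I should expect. I'll watch them for four days so that a delay isn't scored as survival, and rely on enzyme assays to distinguish caspase-11 from targets further downstream.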